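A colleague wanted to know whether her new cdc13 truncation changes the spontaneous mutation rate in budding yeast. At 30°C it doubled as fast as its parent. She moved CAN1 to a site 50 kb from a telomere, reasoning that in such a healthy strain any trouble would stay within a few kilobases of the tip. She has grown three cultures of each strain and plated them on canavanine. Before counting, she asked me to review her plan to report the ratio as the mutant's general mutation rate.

First put the reporter at several distances, such as 30, 50, 70 and 120 kb, in separate strains lacking native CAN1. Her single site cannot represent the genome. Doubling time describes the typical cell, while a minority can carry hypermutable single-stranded DNA over 70 kb inward and supply most mutations. She should expect roughly a fourfold increase at 50 kb, fading to nothing by about 90 kb. That expectation rests on one allele and one arm, so her own series must set the boundary.

Three cultures are also too few. She should maintain strains at 23°C, grow at least twelve cultures each at 30°C, and select at 23°C, adding cultures for effects of twofold or less. She can then solve μ = f/ln(Nμ) for the rate μ, with f the mutant frequency and N the final cell number, and compare medians with 95% confidence intervals.

Beyond the last essential gene, linked ADE2 will distinguish white mutants from red arm losses on low adenine. Ddc1 foci and an excess that disappears on deleting REV3 would support uncapping as the cause.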